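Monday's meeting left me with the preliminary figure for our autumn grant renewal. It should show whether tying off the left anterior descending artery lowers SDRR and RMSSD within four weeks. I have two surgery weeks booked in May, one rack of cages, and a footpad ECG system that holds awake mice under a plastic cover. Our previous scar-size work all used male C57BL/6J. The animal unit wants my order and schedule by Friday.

I should order B6129SF1/J, the C57BL/6 × 129 F1 hybrid, and confirm its baseline under our plastic cover. Held like that, our usual mice will probably have such uniform RR intervals that a big scar would make almost no difference. Hybrids offer around four times the SDRR and nearly three times the RMSSD, leaving room for a drop of roughly 60–80%.

I'll request males and females between three and six months old. Deaths will drive the budget, as I could lose half the ligated animals. At 2.5 males or two females per survivor, a provisional target of six survivors of each sex means 15 males and 12 females, with shams on top. I'll update that once I know our surgeon's losses.

April is for checking, because this effect comes from one lab and others have had mixed outcomes. The hybrids and a few of our C57BL/6J will get the same acclimatisation planned for May, followed by ten-minute ECGs. Unless the hybrids come out several times higher, I'll rethink before anyone operates.

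Next I'll take a recording, inject atropine (0.5 mg/kg) plus propranolol (1 mg/kg) intraperitoneally, wait ten minutes and record again. I want to see the difference between strains collapse. Merely halving RMSSD won't count, since that happens in both.

The pilot's scatter will fix the final numbers. Bought hybrids compared with shams may show less than the expected drop, so I'll power for something more cautious, say 40%.

Both surgical groups go on the calendar for days 3, 7, 14 and 28. I'm skipping day 1, when the operation and buprenorphine would muddy things.

When I write the legend, I mustn't equate a stable heart rate with stable autonomic tone. A chronically infarcted heart's own RR interval is about 15% longer, which could cancel out sympathetic speeding.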